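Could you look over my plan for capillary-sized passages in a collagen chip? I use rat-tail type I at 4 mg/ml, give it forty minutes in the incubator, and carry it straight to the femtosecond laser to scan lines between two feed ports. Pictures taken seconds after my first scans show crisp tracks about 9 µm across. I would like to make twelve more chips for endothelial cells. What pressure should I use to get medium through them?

Your collagen is only forty minutes old when you write. Those crisp tracks are probably propped open by gas, and in gel so fresh they close when the bubbles collapse. Before choosing a pressure, cast new chips and leave them hydrated for about 24 hours between setting and scanning. A day is a workable wait, although the shortest one is unknown. After writing, let the gas disappear, which can take two hours. Then check the lumens by confocal reflectance and confirm that 0.5 µm fluorescent beads travel from port to port before adding cells.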